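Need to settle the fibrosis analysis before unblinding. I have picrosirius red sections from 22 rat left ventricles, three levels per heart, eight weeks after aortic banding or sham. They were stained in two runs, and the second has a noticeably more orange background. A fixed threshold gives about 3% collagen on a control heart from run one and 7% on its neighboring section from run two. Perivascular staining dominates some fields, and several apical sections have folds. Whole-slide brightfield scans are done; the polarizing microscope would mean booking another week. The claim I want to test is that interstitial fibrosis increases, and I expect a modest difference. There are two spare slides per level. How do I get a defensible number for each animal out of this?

I'd use the existing scans with a separate calibration for each staining run, provided it passes a check on neighboring sections. A gap of four percentage points could swamp the effect. First, I'd have a colleague check that both groups appear in reasonable balance across runs. If they don't, restaining is necessary.

In QuPath or Fiji, I'd correct the white balance, separate red from yellow by color deconvolution for each run, and set thresholds against blinded annotations. Several neighboring pairs should then agree within a preset margin, say 0.5 percentage points, without consistent bias.

I'd mask folds, tears, epicardium, endocardium and vessels with their adventitia, scoring perivascular collagen and replacement scars separately. Each animal's number is then total collagen area divided by total retained tissue area across the three levels. Those 22 values go into the group comparison, with run as a covariate if it differs between animals. Masks, thresholds and exclusion rules get frozen before unblinding.

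If the pairs still disagree, I'd stain one spare per level in a single batch, using an hour in fresh picrosirius red, two acidified water rinses and timed dehydration, since leftover picric acid probably caused the orange cast. That leaves one spare in reserve. Polarization is only worth the week if background persists, as it can miss fine interstitial fibers.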